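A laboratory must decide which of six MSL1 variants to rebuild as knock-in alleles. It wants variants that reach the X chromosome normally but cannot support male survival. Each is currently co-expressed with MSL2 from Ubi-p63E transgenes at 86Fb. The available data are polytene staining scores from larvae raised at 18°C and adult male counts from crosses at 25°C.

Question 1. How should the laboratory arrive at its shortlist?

It should first rescore staining in larvae raised at 25°C, with a wild-type transgene control at equal copy number. Unlike typical GAL4/UAS expression, MSL1 and MSL2 from these constructs can be higher at 18°C. Simply merging the existing tables could pair binding at a high dose with survival at a lower one.

Question 2. How could skipping that step waste a knock-in?

Surplus protein can make a poor binder look normal. Two Ubi-driven copies may already supply roughly two to three times a normal male's MSL1, and cooling may add more. At the endogenous locus, the chosen variant might fail to bind at all.

Question 3. How can the laboratory tell whether its own candidates are affected?

The evidence covers only one genotype, so it should blot male larval glands for both proteins, including wild-type males and a twofold dilution series. It then calculates R = (signal/loading control at 18°C)/(signal/loading control at 25°C). Across independent rearings, a confidence interval for log R above zero supports an increase. The best candidates still bind at near-normal protein levels.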